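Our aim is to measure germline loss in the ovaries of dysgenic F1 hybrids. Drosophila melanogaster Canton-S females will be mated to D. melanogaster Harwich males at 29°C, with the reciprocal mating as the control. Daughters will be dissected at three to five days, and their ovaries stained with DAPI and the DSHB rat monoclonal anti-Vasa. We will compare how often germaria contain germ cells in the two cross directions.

A Vasa stain reveals germ cells only when the antibody recognizes the Vasa they make at the stage being scored. This becomes a problem in hybrids between melanogaster and D. simulans. There, the only detectable Vasa from the germarium through stage 3 can be the simulans protein, which the rat monoclonal misses, and scoring requires an antibody validated on both species.

Canton-S and Harwich are both melanogaster strains. Their daughters carry two melanogaster vasa alleles, so that problem does not apply, and we will use the monoclonal as planned.

Both cross directions will be fixed, stained and imaged together. A scorer unaware of the cross will examine the full depth of each germarium and record it as occupied if it contains at least one Vasa-positive cell. In batches where the controls stain normally, negative germaria will be read as having lost their germ cells. Rudimentary ovaries will be included. We will report occupied germaria divided by all germaria scored, name the antibody, and compare the crosses with the female as the unit of replication.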